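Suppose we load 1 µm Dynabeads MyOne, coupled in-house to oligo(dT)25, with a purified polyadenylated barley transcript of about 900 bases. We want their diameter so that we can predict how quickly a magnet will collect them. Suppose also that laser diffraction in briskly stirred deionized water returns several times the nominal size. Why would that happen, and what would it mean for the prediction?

Diffraction sizes whatever travels as one object. If N beads of diameter d pack at solid fraction φ, their cluster has diameter D ≈ d(N/φ)^(1/3). Magnetic force grows with N and drag with D, so the cluster moves roughly Nd/D times as fast as one bead. Clustering therefore inflates both size and collection speed.

These loaded beads do cluster in water within minutes, despite stirring. Salt screening alone predicts worse clustering at high salt, yet they remain single in stirred lysis/binding buffer. RNA bridges or a surface left sticky by coupling might join them, and protection by SDS is untested.

It follows that you should measure in that buffer, where N is 1. Each litre contains 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS, at pH 7.5. Cold storage creates clusters even there, so probe-sonicate after storage and before every measurement (0.4 L, 52.3 kW/m³, 1 minute). If the barley RNA must stay intact, sonicate before loading. Base your prediction on the diameter in buffer.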